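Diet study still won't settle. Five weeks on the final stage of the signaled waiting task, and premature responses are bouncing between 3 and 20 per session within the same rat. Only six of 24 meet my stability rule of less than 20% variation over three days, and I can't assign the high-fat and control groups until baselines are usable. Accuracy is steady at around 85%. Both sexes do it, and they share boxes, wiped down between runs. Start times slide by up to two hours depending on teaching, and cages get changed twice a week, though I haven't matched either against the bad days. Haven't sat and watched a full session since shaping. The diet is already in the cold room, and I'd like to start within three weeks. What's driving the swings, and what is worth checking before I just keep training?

Much of the swing is probably counting noise, which your rule is too tight to allow. A perfectly stable rat averaging ten premature responses has a standard deviation of about three, so it will usually fail. Repeated swings from 3 to 20 suggest something extra, most likely hunger or arousal shifting with start time.

I'd spend one week on these checks:

1. Plot premature responses as a proportion of trials, and correlate each rat's mean for the last five sessions with its previous five. A flat group trend and a correlation around 0.7 or better mean you have usable baselines.
2. Match each rat's deviations against start time, time since feeding and cage changes. Then keep starts within 30 minutes, feed at a fixed time and change cages after testing.
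3. Sort by box and previous occupant. Test the sensors in any box that stands out, and keep boxes and running order fixed to steady odor carryover.
4. Film full sessions from two erratic rats and a steady one. Check whether high counts are bursts of repeated pokes and whether early departures go unrecorded. If so, score each trial once, at its first early response.

Then replace the rule with a ten-session baseline without a trend, documenting the change before allocation. Even if the rats stay noisy, pair them by baseline within sex, randomize within pairs, use baseline as a covariate and start the diet on schedule.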